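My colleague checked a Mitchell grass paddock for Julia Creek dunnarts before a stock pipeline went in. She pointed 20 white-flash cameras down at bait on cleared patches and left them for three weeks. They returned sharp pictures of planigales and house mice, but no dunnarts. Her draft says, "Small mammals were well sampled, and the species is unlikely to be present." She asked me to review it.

The planigales and mice show only that the cameras worked. This setup can detect resident Julia Creek dunnarts about a tenth as often per night as box traps. Take p, the dunnart's detections per camera-night with this setup at occupied sites, and report P = 1 − (1 − p)^n, the chance of any detection in n camera-nights. With p roughly 0.0005, her 420 nights give about 20%. She should write "inconclusive" and recommend box trapping. Findings differ between labs, so she should check p by alternating both methods on occupied ground.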